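Until enough time has passed, a slow process looks like one that never happens. Tying a sea slug's nerve reveals where its axons originate, because peptide staining fades on the disconnected side, probably through degeneration. Transport speeds suggest an answer within a day, but fading takes about three. A deadline taken from something faster hides the result.

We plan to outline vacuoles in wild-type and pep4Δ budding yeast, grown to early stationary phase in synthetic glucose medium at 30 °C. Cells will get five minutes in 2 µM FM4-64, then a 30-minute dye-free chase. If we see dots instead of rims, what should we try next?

This deadline is also borrowed from a faster process, so lateness could pass for failure.

| Nerve | Yeast |
|---|---|
| One-day wait | Half-hour chase, suited to log phase |
| Staining yet to fade | Dye yet to arrive |
| "The tie did nothing" | "The vacuoles are fragmented" |

Try waiting longer. For unknown reasons, early stationary wild type needs about three hours. Cells lacking PEP4 or ATG15 are slower still, and often incompletely labelled by then.

Chase in the culture's own spent medium, and test three, four and five hours for the mutant. Longer chases aren't guaranteed to work, so check rims against transmitted light and take the shortest reliable time for each strain.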